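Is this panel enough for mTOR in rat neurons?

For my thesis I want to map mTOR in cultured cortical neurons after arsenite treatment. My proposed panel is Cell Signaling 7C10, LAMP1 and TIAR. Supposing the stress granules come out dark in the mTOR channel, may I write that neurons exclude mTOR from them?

Best answer: No, one antibody's silence doesn't prove exclusion. In HeLa cells given arsenite, 7C10 lights up late endosomes and lysosomes, while another mTOR antibody lights up stress granules. That split isn't established for neurons, so test it in yours.

Try an antibody for each pool, checking rat reactivity: 7C10 for LAMP1-positive lysosomes, and one reported to stain granule mTOR (Santa Cruz sc-1549-R is a likely pick) for TIAR-positive granules. Both are rabbit, so use separate, equally stressed coverslips with both markers. Then write up what each antibody shows, by name.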